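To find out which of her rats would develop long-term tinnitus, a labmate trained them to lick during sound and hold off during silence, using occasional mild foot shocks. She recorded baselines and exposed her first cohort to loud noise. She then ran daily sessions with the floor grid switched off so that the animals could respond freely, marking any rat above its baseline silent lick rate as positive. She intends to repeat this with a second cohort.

**Review:** These labels are unreliable, because removing shock weakens suppression enough to push even unexposed rats past baseline. For the next cohort, keep each rat's training current and schedule throughout testing, and treat shams identically. Use the weakest one-second shock that interrupts licking, sparing the first two seconds of silence. Shock at most half of silent licks, with limits of two shocks per preceding frequency band and ten per session. Tinnitus-like licking can persist under this light punishment while controls remain suppressed. Confirm that shams stay within the baseline cutoff before accepting any positives.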